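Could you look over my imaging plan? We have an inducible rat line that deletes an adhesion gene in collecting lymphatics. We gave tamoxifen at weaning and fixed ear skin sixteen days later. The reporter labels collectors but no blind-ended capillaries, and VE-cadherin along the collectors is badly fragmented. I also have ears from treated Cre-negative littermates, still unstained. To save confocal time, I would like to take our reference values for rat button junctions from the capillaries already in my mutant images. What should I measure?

Stain the littermate ears and take your reference values from them. Your mutant capillaries keep the gene, but they empty into badly damaged vessels. In young mice, that can disorganize buttons within two weeks with no further challenge, so your reference could itself be abnormal.

1. Find capillaries by their blind ends and collectors by their valves and position. LYVE1 can appear on mutant collectors.
2. Image matching ear regions in both groups, and code the files.
3. Measure button length, spacing and orientation, setting normal ranges from the littermates.
4. Calculate the fraction of buttons outside those ranges for each rat, and compare groups. Look for irregular, disrupted staining, without assuming that zippers will form.
5. If the mutant capillaries differ, confirm that the affected cells are unrecombined. Then use new animals to check whether collector damage comes first and tracer drainage is impaired.

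The evidence consists of mouse ear images, and reduced flow is only a suspected cause. Your littermate comparison will show whether rats respond similarly, and how strongly.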